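When can a large loss look like none?

Interferon makes cells coat parasite-containing vacuoles with defensive proteins. A kinase that reduces this coating can seem inactive after strong induction, possibly because abundant protein overwhelms it. Counting coated vacuoles hides still more, since thin coats also score positive.

In sea urchin embryos, blocking β-catenin production shortly after fertilization leaves skeleton-forming genes active. They do depend on that protein, but the first brief burst is enough. Both tests are satisfied by a fraction of normal activity.

**Exercise.**

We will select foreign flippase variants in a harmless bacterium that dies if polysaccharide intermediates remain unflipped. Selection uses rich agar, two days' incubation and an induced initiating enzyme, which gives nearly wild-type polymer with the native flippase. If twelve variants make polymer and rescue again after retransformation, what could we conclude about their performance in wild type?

**Solution.** Survival is another threshold score, and thresholds lump weak performers with strong ones. A colony, like a thinly coated vacuole or an activated gene, may reflect very little activity, so claiming twelve replacements risks a large overestimate.

We could conclude only that they rescue under selection conditions. Such variants often fail with native initiation, possibly because they were barely adequate already. The small yield gap belongs to the efficient flippase and cannot predict their added burden. Put each at the native flippase locus in a strain with native initiation, sustained by an inducible native flippase. Compare dilution plates with and without inducer, then delete that backup from the successes and confirm polymer.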